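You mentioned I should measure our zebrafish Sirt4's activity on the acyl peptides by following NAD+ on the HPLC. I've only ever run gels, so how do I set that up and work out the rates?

You stop the reaction at several times, separate the mixture on a column and measure peak areas, much as you would quantify bands. Follow the nicotinamide formed as well as the NAD+ remaining, because Sirt4 is slow and a small new peak is easier to measure than a small loss from a large one. You also need to measure deacylated peptide, since HMG peptide can make Sirt4 hydrolyse NAD+ without removing the acyl group, which a blank without peptide misses. Ask whoever runs the HPLC to take you through priming and your first injections.

- Start with a C18 column that tolerates fully aqueous solvent (4.6 × 150 mm), at 1 mL/min with detection at 260 nm. Run 20 mM ammonium acetate for five minutes, rise to 20% methanol over fifteen, wash with 80%, then re-equilibrate for ten.
- Inject NAD+, nicotinamide and ADP-ribose separately to identify the peaks. Make a standard curve from 1 to 100 µM nicotinamide in quenched reaction buffer.
- Prepare 300 µL containing 500 µM NAD+ and 500 µM peptide in 25 mM Tris pH 7.8 and 150 mM NaCl. Warm to 28 °C and start with 2 µM Sirt4. HMG peptide is a good positive control.
- At 0, 5, 10, 20 and 40 minutes, mix 50 µL with 50 µL of cold 1% TFA. Spin for ten minutes at full speed, keep the supernatant cold and inject 40 µL.
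- Run controls without enzyme and without peptide to measure background NAD+ breakdown.
- Reinject the samples and quantify deacylated peptide against a standard at 214 nm using an acetonitrile gradient in 0.1% TFA. Divide by blank-corrected nicotinamide to get the coupling fraction. Expect about 1 for acetyl and possibly under half for HMG, but measure it for each peptide with your enzyme.

Convert areas to concentrations, double them for the quench dilution and plot against time. Fit the straight portion, below about 10% conversion, and subtract the slope without peptide. Multiply this nicotinamide rate by the coupling fraction to get the deacylation rate. Dividing by enzyme concentration gives turnover: for example, 1 µM/min with 2 µM enzyme is 0.5 per minute. For kcat and Km, repeat at six to eight peptide concentrations with saturating NAD+ and fit the Michaelis-Menten equation.

If the signal barely exceeds background, try 5 µM enzyme, or follow the deacylated peptide alone. Also use the peptide rates if the fraction varies with time or concentration.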